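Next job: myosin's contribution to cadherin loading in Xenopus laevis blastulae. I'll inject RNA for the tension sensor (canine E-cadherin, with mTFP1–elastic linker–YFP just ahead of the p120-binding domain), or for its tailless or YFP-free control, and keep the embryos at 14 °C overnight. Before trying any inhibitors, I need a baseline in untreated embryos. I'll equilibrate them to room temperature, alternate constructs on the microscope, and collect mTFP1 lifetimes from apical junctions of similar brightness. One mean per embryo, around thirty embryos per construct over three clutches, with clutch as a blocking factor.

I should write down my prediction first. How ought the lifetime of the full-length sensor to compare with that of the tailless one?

Let's draw the load path: a neighbouring cadherin holds the outside, catenins link the tail to actin, and our spring sits between them. Pulling separates mTFP1 from YFP, reducing energy transfer and lengthening the donor lifetime. The tailless construct lacks the actin link, so its spring should stay relaxed.

Could a dog cadherin fail to take up load in a frog? Its catenin-binding tail is highly conserved, and neighbouring cells that inherit the RNA offer matching extracellular partners. To erase the difference, it would have to be almost entirely unengaged, which is unlikely at apical junctions. Its load may differ from that on native C-cadherin, but that limits how we generalise the magnitude without changing the expected direction.

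Next we ask what the cold night does besides slowing development. It also slows chromophore maturation, and a donor beside an immature YFP looks stretched. However, both constructs carry the same module and share the same history, so this should mainly shrink their separation. Equilibrating to room temperature and alternating constructs also keeps temperature effects on lifetime and contractility from favouring either group.

Finally, removing the tail also changes clustering, and crowded labels can transfer energy between molecules. Matching brightness limits that difference, though it doesn't match packing exactly. Tighter clustering of the full-length protein would shorten its lifetime, but this should be secondary to transfer between fluorophores tethered within one molecule.

So we write down that the full-length sensor will have a longer lifetime than the tailless one, with the YFP-free control longest of all. We expect a modest gap, roughly a tenth of a nanosecond or so, and would read it as baseline tension on the sensor. The plan is sound for that comparison. If myosin supplies the load, inhibition should later move the full-length lifetime towards the tailless value.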